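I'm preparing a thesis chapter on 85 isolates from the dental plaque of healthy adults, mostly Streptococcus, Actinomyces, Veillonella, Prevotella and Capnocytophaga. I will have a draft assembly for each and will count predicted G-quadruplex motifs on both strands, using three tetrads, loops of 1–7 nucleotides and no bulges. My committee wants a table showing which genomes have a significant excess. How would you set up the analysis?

Most people would shuffle each genome, keep its dinucleotide composition, and test the real count against the shuffled average. That is only half of what you need. In oral bacteria, expect about four in five of those calls to go away once the null preserves composition within 1-kb windows. Design your table around both comparisons.

1. Make the baseline by shuffling each whole contig with dinucleotides preserved. Don't substitute length × (GC/2)^12, which runs too low at low GC and too high at high GC.

2. Make the local null with the same shuffle, confined to non-overlapping 1-kb windows. This is a reasonable implementation, although the best window size isn't established.

3. Start with 10–50 randomizations per null, scan them exactly as you scan the assemblies, and average the counts. Where an average is near zero, run more and distrust large ratios.

4. Test observed against expected counts with a one-sided Poisson test. For each null, apply Benjamini–Hochberg correction across your isolates.

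5. Put the results side by side. Similar expectations with matching verdicts mean that the conclusion holds at both scales. If only the verdict differs, mark the isolate borderline. If the local expectation climbs clearly toward the observed count, mark the excess as dependent on scale.

6. For any isolate with an excess under either null, separately list motifs whose sequence recurs in its genome, since repeats sometimes contribute.

The likely reason for the lost calls is that motif probability rises steeply with guanine content, so smoothing out G-rich patches lowers the expectation. That is only partly tested, and your comparison won't distinguish diffuse patches from repeats or motif clusters. Nor will a lost call show chance origin, because the local null includes the motifs' own guanines.

Certain Prevotella and Capnocytophaga species stay enriched, so you may have survivors. Report those as enriched without invoking selection, describe an excess that vanishes locally as shared with the surrounding sequence, and claim none where neither test finds one.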